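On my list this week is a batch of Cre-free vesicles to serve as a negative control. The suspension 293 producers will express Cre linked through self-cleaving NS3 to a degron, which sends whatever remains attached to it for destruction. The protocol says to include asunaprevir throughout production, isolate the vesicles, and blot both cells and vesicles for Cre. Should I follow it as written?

NS3 and asunaprevir together make me think of the trouble with loading Cre through a cleavable CD63 anchor. There, the drug keeps the cargo tethered, and warming the isolated vesicles fails to release it. If I wanted cleaved Cre from that construct, I'd leave the drug out.

Here, though, the linker connects Cre to a degron, and I want the Cre gone. An active protease would separate the two and let Cre survive. Blocking it keeps the degron attached, so the cell destroys the protein. With this design, asunaprevir removes detectable cargo from both cells and vesicles. Nothing in my job relies on cleavage resuming after purification.

I'll keep the inhibitor present from transfection to harvest and isolate as usual. On the blot I'll include a known Cre-positive sample, so that blank lanes mean something, and a vesicle marker to show that I recovered vesicles. I'll look for both cleaved and full-length protein. The protocol suits its purpose, and I'm following it with the asunaprevir in.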